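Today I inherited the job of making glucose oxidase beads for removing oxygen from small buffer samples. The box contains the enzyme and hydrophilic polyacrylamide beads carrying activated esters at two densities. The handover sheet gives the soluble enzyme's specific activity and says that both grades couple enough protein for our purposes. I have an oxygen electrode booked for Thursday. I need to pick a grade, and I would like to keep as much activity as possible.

My instinct is to take the lower density, since fewer bonds should strain the enzyme less. Would the uncovered surface do harm? On something hydrophobic like lignin it probably would, and I would want plentiful reactive groups or a hydrophilic coat, with a quenched blank to reveal adsorption. But these beads are polyacrylamide, which protein barely sticks to, so that concern does not apply. I'll use the sparse grade, couple in amine-free buffer, block the leftover esters, wash, and measure oxygen consumption per gram on Thursday.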